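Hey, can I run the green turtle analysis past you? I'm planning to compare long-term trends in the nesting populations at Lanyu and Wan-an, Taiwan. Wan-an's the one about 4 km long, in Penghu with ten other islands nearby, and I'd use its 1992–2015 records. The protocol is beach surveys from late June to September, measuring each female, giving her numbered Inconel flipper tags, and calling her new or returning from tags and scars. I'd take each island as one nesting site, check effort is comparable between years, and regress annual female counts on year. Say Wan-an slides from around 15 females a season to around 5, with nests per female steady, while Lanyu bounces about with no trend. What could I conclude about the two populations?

Let's follow a female through the protocol and ask what each step does to her count. We approach, measure and tag her. Inconel is essentially inert in seawater, but tags do fall out. That mostly blurs new versus returning across years, scars help us catch it, and she still counts once that season. Lights and handling can make her abandon an attempt, but she usually tries again nearby, and laying several clutches gives us several chances to meet her.

Then we draw our boundary around Wan-an's beaches. With ten islands nearby, could she simply be nesting next door? She could easily swim there, but green turtles are strongly faithful to their nesting beaches. To turn 15 into 5, we'd need about two thirds of the females to move away, with few coming the other way. Occasional straying won't do that. If females were increasingly splitting their clutches between islands, we'd also expect nests per female on Wan-an to fall, and they're steady. That doesn't exclude wholesale departures, but those would need a strong, lasting cause that nothing here suggests. Any tag sightings from neighbouring islands would be a useful cross-check.

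Finally, we count only that year's breeders. Females skip years, so totals bounce, but that is unlikely to produce a sustained threefold slide over 24 seasons.

With comparable effort, we can conclude that Wan-an's nesting population has declined by roughly two thirds, while Lanyu's shows no detectable trend. Lanyu's noise could hide a modest change, and the counts alone won't tell us why Wan-an fell.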